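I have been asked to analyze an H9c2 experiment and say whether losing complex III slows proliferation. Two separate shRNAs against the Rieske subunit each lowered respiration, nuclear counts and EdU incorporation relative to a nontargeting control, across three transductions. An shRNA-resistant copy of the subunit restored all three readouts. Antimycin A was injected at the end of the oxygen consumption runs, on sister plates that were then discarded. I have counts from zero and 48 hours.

Counts like these arise from division and death under whatever the growing cells were exposed to, so I need to know what reached those wells. Had they spent two days in micromolar antimycin, I would want about three lots compared before blaming complex III. The drug is a fermentation mixture, and one lot can arrest H9c2 cells while others leave them dividing, however well the result repeats from one vial.

Here, though, antimycin only supplied the nonmitochondrial baseline on the respiration plates. It never touched the cells that were counted, so its lot cannot explain their growth. The perturbation is genetic, and two hairpins with a rescue are the usual controls for its specificity.

I will go ahead with the ordinary analysis. For each condition I will calculate doublings as log2(final count/initial count), subtract the matching nontargeting control, and report the mean difference and its confidence interval, with transductions as replicates. Since EdU agrees and the rescue works, I can conclude that loss of complex III function slows proliferation under these conditions.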